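A virologist would naturally assume that conditions which preserve a viral core also help it work. Yet in permeabilized murine leukemia virus, the nucleotides GTP and UTP stabilize cores without restoring full DNA synthesis. The reason is unknown, but the general point is that a structure can survive while its task goes undone.

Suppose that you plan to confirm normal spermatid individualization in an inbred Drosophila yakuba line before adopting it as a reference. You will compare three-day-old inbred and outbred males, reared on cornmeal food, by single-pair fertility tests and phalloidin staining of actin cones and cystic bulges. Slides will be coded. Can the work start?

Here too, appearance is vouching for performance, which tends to inflate success.

| Part | Virus | Fly |
|---|---|---|
| Reassuring sign | Intact cores | Aligned cones, large bulges |
| Actual task | Copying RNA into DNA | Wrapping and stripping spermatids |
| Possible mistake | Choosing a poor mix | Adopting a defective reference |

Fertility is no equivalent of DNA yield, because a subset of working cysts can sustain it. In D. melanogaster, all these signs can persist with about half the cysts failing completely. Whether yakuba behaves similarly needs checking, so amend the plan first.

- Examine several males per line by electron microscopy.
- Select mature cysts, since immature ones normally share cytoplasm.
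- Score individual membranes and cytoplasm clearance separately.
- Accept the line only if both match controls within a previously agreed margin.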